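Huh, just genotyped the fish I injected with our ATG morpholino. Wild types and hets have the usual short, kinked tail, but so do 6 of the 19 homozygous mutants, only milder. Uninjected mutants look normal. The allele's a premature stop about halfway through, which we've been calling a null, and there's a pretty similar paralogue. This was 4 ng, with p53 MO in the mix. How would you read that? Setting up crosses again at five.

My best bet is that the tail phenotype is largely on-target, since mutants are partly protected and a purely off-target effect should hit all genotypes equally. Their normal appearance uninjected suggests compensation. The six affected mutants still need explaining, because a true null has no functional product left to knock down.

1. There may be residual function. If the mothers were hets, mutants could have maternal wild-type mRNA, which an ATG morpholino blocks. The allele could also make a partly active protein through truncation or exon skipping. Embryos from homozygous mothers test the first, and sequencing mutant cDNA across the stop checks for skipping.
2. The morpholino may also hit the paralogue, which the mutants could be relying on. Align it against that start region now. With fewer than about five mismatches I'd be suspicious and switch to a UTR oligo specific to your gene.
3. There may be some toxicity at 4 ng. Short, kinked tails are a common artefact, and p53 knockdown doesn't prevent them all. A lower dose should then spare mutants while still affecting siblings.

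At five, set up homozygous females with het males if you have the adults, alongside the usual het incross. That gives you half maternal-zygotic mutants, with het siblings as controls. Otherwise, set up extra incrosses and aim for about eighty embryos per condition.

Tomorrow, inject 1, 2 and 4 ng with p53 MO held constant, and include uninjected and control MO plus p53 MO groups. Use a tracer, and photograph and score before genotyping. Regenotype those six too, in case any are miscalled hets.

If maternal-zygotic mutants are fully resistant, maternal message explains it. If they still respond, try a second oligo and F0 CRISPR of the paralogue in mutants. A promoter or whole-gene deletion is the fallback for settling whether your allele is null.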